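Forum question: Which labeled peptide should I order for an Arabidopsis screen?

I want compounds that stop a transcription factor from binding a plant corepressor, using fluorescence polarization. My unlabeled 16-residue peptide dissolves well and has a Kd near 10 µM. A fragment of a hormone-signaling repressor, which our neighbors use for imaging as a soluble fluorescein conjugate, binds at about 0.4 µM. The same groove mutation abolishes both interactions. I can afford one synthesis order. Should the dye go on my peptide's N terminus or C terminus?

Best answer: Put it on the repressor fragment, keeping its proven boundaries. A tracer only has to report whether the groove is occupied. Yours would be about 9% bound at 1 µM protein, and a dye at either end could make it insoluble.

Order your peptide unlabeled. Check the tracer's solubility, measure its Kd, and add enough protein to bind half of it. Then titrate your peptide to about 200 µM. A sigmoidal fall toward free-tracer polarization confirms competition and gives you a positive control. Confirm hits against the transcription factor by pull-down.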